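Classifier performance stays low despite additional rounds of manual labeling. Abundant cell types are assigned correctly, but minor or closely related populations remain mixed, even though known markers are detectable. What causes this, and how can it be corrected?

The likeliest cause is class imbalance. Abundant types dominate both the labels and the fit, so further rounds add little for rare populations. Count labels per class and inspect a cross-validated confusion matrix. If small classes are absorbed into large ones, use marker scores or subclusters to find candidates, bring each class to roughly 30 to 50 labels, and train with balanced class weights.

Next, the features may not capture the distinction. A marker can be detectable yet absent from the variable genes, or barely represented in the leading principal components. Suspect this when two well-labeled types are confused in both directions. Add their markers explicitly, or classify broad lineages first and then train within each lineage, recomputing about 1,000 to 2,000 variable genes and 20 to 30 components. Scores from several markers withstand dropout better than single genes.

The labels themselves may also be inconsistent, especially for doublets, damaged cells and intermediates. Relabel about 50 blind. If you often disagree with your earlier calls, define explicit marker criteria, correct or remove doubtful examples, and include more typical cells. Markers that appear faintly across all clusters suggest ambient RNA, which SoupX or CellBender can reduce.

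If you choose cells by uncertainty, remove doublets first, then label the most uncertain, rejecting suspicious ones individually. Picking around a moderate percentile, such as the 75th, to avoid artifacts tends to do worse than random on cleaned data, possibly because it skips rare types and difficult boundaries. With many doublets or unreliable labels the best choice is less clear, so compare against random picks at the same budget.

The quickest way to separate these causes is to take the worst pair and cross-validate a regularized logistic regression on equal numbers of confidently labeled cells. Success with your current features points to imbalance, cell selection or noisy labels, while success only after reselecting features points to the representation. Where possible, hold out whole donors, and judge progress by per-class recall and precision, since overall accuracy hides rare types.

If neither version works and subclustering shows only a gradient, the data may not support discrete labels. Report the parent type with a continuous state score, or leave uncertain cells unassigned. When the distinction is essential, enrich the population by sorting or add protein measurements with CITE-seq.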